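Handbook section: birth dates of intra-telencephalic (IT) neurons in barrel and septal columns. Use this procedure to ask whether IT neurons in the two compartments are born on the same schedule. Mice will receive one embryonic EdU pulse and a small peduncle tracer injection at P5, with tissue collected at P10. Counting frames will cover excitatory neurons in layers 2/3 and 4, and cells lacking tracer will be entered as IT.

Scoring by absence of tracer is appropriate for this procedure. It becomes unsafe in deep-layer counts, where small subcortical injections miss the E12.5-born cohort and exclusion gives those neurons an unsupported identity. Layers 2/3 and 4 hold no extra-telencephalic neurons, so that ambiguity does not affect these frames.

1. Mark the boundary between layers 4 and 5 on a nuclear counterstain, and keep every frame above it. The IT assignment depends on staying within the upper layers.
2. Outline barrels and septa before viewing EdU, so that the birth-date signal cannot influence the borders.
3. Confirm that each scored cell is an excitatory neuron, because interneurons and glia also lack peduncle label.
4. Enter the tracer-negative excitatory neurons as IT. No callosal injection is needed, since their layer already supports the assignment.
5. For each compartment, count EdU-positive IT neurons per section at each pulse date and divide by the sum across dates. This lets you compare timing despite different cell numbers.

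Compare the barrel and septal distributions, and report both as IT birth dates.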